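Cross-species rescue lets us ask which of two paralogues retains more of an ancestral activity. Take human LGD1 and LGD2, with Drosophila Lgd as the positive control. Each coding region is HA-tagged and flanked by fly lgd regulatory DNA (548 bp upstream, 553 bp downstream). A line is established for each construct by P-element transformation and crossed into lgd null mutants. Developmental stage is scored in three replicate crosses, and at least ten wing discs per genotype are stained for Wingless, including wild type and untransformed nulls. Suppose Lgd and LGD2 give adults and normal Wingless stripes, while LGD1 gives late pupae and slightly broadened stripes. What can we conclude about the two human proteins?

Let's start with what P-element rescue was built for: putting a fly gene back into flies and asking whether it works. That relies on the gene carrying enough regulatory DNA to function at most insertion sites, and on the native protein being adequate over a wide range of doses. A yes-or-no answer then survives the random insertion.

Here we are ranking two foreign proteins by degree of rescue. Either may work imperfectly with fly partners, putting it near the threshold where dose matters. Each construct has only about 550 bp of flanking DNA on either side, and each is represented by one line at its own random site. Identical flanks therefore don't give us identical expression.

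How large a difference would we need? Late pupae with slightly broadened Wingless stripes already represent substantial rescue, so roughly twofold more protein could plausibly give adults. Position effects commonly reach severalfold, enough to create this gap or reverse the true order. Replicate crosses and extra discs only remeasure the same insertions, and the fly Lgd control tells us nothing about the site where LGD1 landed. The human proteins could also differ in translation or stability, and we haven't used the HA tags to check.

So we can conclude that both human proteins supply Lgd function, assuming the untransformed nulls show their usual earlier death and stronger disc defects. LGD2 is sufficient for these readouts in this line, and LGD1 rescues at least partly. We cannot conclude that LGD2 retains more ancestral activity. To rank them, we should integrate all three constructs at the same attP site with phiC31, compare protein levels by anti-HA blotting, and score rescue with one and two copies. Several independent P-element lines per construct, matched for protein level, would also serve.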